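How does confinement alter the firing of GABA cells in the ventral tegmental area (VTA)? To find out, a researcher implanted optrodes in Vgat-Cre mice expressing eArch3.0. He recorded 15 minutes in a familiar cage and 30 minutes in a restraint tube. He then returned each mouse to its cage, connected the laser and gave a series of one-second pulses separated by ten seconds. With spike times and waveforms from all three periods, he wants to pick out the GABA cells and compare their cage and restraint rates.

Question 1. In what kind of restraint experiment would eArch3.0 be a poor choice, and is this one of them?

Answer. It would be a poor choice for holding these cell bodies inhibited throughout restraint. Under constant light its effect may ebb in under a minute, even after convincing responses to pulses. One would then choose eNpHR3.0, which can maintain suppression for half an hour at roughly 10 mW. Because the supporting data are few and findings elsewhere conflict, anyone doing so should compare early and late firing under light in their own animals.

Here, however, the laser was connected only after restraint. The opsin serves to identify cells, one second at a time, and Arch does that well. He needs neither a new virus nor a half-hour illumination test.

Question 2. What steps identify the cells?

Answer. He can follow the standard procedure.

1. Confirm that each unit is well isolated and has a stable waveform across all three periods.
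2. Count its spikes during every pulse and during the second before it.
3. Calculate the mean dark count minus the mean lit count.
4. Randomly reassign the dark and lit labels many times, recalculating that difference each time.
5. Retain the unit if its observed decrease is larger than 95% of the shuffled differences.

He should call the retained units putative GABA neurons, because light can also affect a cell indirectly through its neighbors.

Question 3. How does he measure the effect of restraint, and what can he conclude?

Answer. For each retained unit, he divides spike count by recording time in the initial cage period and in the tube, then subtracts the cage rate from the restraint rate. He tests those changes against zero with a model that accounts for units sharing a mouse. Both rates were obtained with the laser off, so fading inhibition cannot distort them. The result describes how these cells respond to restraint, although it does not show that they cause any behavior.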